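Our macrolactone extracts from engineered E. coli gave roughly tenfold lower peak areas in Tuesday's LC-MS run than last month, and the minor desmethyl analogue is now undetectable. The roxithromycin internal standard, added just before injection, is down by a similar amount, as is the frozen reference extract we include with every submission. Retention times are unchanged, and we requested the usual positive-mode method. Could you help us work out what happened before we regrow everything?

Don't regrow anything yet, because this is almost certainly a measurement problem. Roxithromycin went in after extraction and the frozen reference fell too, so your cultures aren't implicated. The minor analogue has probably just slipped below the detection limit.

The likeliest cause is lost MS sensitivity from a dirty source, poor spray or altered tune. Next is under-injection from an air bubble, partly blocked needle or changed volume. A contaminated or different mobile phase could also suppress ionisation or change the adducts.

Send the facility both reference chromatograms and ask them to inject fresh roxithromycin in clean solvent. If there is a UV trace, normal UV peaks with weak MS signals point to the spectrometer or ionisation, while a drop in both points to the injector. They can then clean and retune the source, purge the injector or replace the solvents as appropriate. Meanwhile, check your raw spectra for sodium adducts and mass drift, since a narrow extraction window can miss a shifted peak.

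Compare your main product's ratio to the internal standard with last month's for a provisional result, but don't record the analogue as absent. Keep the extracts frozen and resubmit once the reference recovers, or use another instrument if the repair will take long.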